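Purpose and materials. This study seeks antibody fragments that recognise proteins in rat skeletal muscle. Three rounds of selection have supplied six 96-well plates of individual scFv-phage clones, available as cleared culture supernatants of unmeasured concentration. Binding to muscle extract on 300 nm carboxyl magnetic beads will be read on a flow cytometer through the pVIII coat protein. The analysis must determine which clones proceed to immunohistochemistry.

Principal design choice. Unbound phage will remain in each well throughout primary staining. Removing them first leaves ample antibody to label nonspecifically attached particles, so background can climb with yield and disguise high producers as binders. Retaining them can hold background low and steady between about 10^8 and 10^10/mL. Absorption of spare antibody by free phage is the likely, though untested, reason.

Qualification. Extract will be coupled covalently, and coating verified with antibodies to known muscle proteins. A dilution series of phage without scFv, spanning expected titres, will be processed with and without washing before the primary antibody. The order giving the flattest, least variable baseline will be used, even if that overturns the choice above. An established binder, if obtainable, will show whether competition costs too much signal. Qualification will be repeated after any increase in anti-pVIII, which could cancel the advantage.

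Procedure. Each well will receive 100 µL of supernatant and 40 µL of beads bearing about 200 ng of protein. After overnight incubation at 4°C, mouse anti-pVIII will be added directly at 1 µg/mL, without prior centrifugation or buffer exchange. Following one hour of shaking at room temperature, beads will be pelleted (8,000 × g for 10 minutes, adjusted for the plates), drained and washed once with PBS. They will then be stained with fluorescent anti-mouse antibody at about 4 µg/mL, and 10,000 events acquired.

Scoring. Each score will equal the clone's geometric mean fluorescence divided by the average value for the control dilutions. Scores of at least two, a cutoff of convenience, will trigger titration, sequencing and staining of muscle sections.

Limitations. Scores also depend on antigen abundance, phage output and scFv display, so they serve only as a prescreen. Some hits will not confirm, and weak binders may be overlooked. Evidence for this staining order is narrow and does not establish relative sensitivity. The control series will govern any use of other beads, other titres, or washes containing detergent or blocker.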